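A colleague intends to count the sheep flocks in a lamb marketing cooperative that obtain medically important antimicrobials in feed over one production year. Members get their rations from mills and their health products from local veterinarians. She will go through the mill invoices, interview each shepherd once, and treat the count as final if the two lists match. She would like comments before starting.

Confirming invoices by interview is the usual approach, and its flaw is that matching lists can both be incomplete. In Québec dairy herds, both sources miss farms that buy premix directly from a veterinarian. Those sales bypass the mill, though nobody knows why interviews miss the farms too. Whether this happens in sheep is an open question, so she should check her own flocks.

She should request premix sales and all prescriptions valid during the year, handwritten ones included, from every practice the shepherds use. Each prescription should be linked to a mill delivery or a clinic sale, and called unfilled only if neither exists. Deliveries should also be linked back to prescriptions, keeping any that lack one.

She can then compare the lists flock by flock, for medically important drugs alone. Extra buyers join the count. If complete records reveal none, this route hasn't biased that year's figure.

I would approve the plan with this addition. Without the veterinary records, she should publish the number as a minimum.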